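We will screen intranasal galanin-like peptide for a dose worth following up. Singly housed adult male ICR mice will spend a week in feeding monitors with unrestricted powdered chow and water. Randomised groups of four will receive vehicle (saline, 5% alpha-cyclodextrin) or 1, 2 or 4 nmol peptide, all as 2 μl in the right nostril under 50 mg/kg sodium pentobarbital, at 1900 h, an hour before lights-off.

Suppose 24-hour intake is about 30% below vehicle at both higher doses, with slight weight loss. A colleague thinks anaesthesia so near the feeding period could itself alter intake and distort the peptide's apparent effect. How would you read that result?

Intranasal dosing places peptide on the nasal epithelium, from which some can reach the brain along olfactory and trigeminal routes. Alpha-cyclodextrin aids absorption, and a 2 μl volume given under anaesthesia stays in the nose with little lost to sneezing or swallowing. Pentobarbital at 50 mg/kg keeps a mouse asleep for roughly an hour, with some grogginess afterwards. These animals will therefore be recovering around lights-off, and their first meals may be delayed.

That delay occupies a small part of the night, leaving many hours to compensate. More importantly, the vehicle mice receive the same anaesthetic, cyclodextrin and handling at the same hour. Whatever pentobarbital does to feeding is already in the baseline against which the 30% reduction is measured.

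For anaesthesia to create the difference, the peptide would have to prolong or deepen its effects substantially. Losing 30% of daily intake through sleep alone would take roughly three or four additional hours of missed night-time feeding, with no catching up. That would be a severalfold extension of anaesthesia, and nothing described suggests it. The colleague's concern could affect absolute intake in all groups, but it is unlikely to explain the gap between them.

I would read the result as a peptide-related reduction in 24-hour intake. The slight weight loss fits with the mice really eating less, and agreement between two doses adds confidence. Four mice per group gives only a rough estimate of the effect, so the similar responses at 2 and 4 nmol suggest a plateau without establishing one, but this is adequate for choosing a candidate dose.

Take 2 nmol forward as the lowest dose giving the full observed response, and confirm it in larger groups with the same anaesthetised vehicle control.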